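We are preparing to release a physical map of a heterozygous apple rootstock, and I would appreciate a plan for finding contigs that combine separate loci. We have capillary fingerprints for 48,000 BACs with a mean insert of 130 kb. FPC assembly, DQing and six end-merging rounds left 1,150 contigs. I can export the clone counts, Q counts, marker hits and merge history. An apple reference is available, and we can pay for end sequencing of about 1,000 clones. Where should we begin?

Begin with the contigs that still have the largest share of Q clones, and let sequence anchors decide which to split. The DQer only retries assembly at stricter cutoffs, so false joins with strong band sharing persist, Q clones included. They can be present from the first build, where a review of weak merges would never find them.

1. For every final contig, calculate Q fraction = Q clones / total clones. Sort downward and shortlist those above roughly 20%, or twice your map's average. Discount very small contigs with only one Q.

2. Add contigs with markers from different linkage groups. Those that are also Q-rich go first. Set aside some sequencing for random low-Q contigs and for late merges, which can still be wrong.

3. End-sequence clones spread along each selected contig, mask repeats and align to the reference. Accept clones whose ends map unambiguously, in consistent orientation, within about 260 kb, twice your mean insert.

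4. Declare a chimera when at least two clones anchor to one chromosome and at least two others to another. Look separately for distant clusters within a chromosome, which that rule misses.

5. When a single clone disagrees, remove it or fix its marker assignment and keep the contig. Such clones can make marker conflicts greatly overstate chimerism. Apparent duplications whose clones align to the same interval are consistent with your two haplotypes and are no reason to split.

6. Try rebuilding confirmed chimeras at a stricter cutoff, such as 1e-60. Expect most to hold together, and divide those manually according to the anchors. Verify that each piece maps to one region.

7. Compare confirmation rates in the high-Q and random samples, then adjust the threshold or broaden the search. The 20% guide rests on little evidence, its false-positive rate is unknown, and results differ among labs. It sets the order of inspection but never justifies a split by itself.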